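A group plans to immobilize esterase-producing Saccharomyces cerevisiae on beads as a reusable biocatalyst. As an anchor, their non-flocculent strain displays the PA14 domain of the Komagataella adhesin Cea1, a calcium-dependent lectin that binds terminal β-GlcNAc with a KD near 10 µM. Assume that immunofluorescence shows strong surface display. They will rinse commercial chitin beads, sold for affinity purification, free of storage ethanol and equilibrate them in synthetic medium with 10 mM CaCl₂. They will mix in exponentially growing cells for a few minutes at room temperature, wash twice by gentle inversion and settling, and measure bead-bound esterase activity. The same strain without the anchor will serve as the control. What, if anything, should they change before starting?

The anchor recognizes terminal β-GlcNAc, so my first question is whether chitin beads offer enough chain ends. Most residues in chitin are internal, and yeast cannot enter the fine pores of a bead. That leaves only the non-reducing ends that happen to protrude from the outer surface, at most one for each long chain. Nothing in the plan adds to them, since rinsing and equilibration break no glycosidic bonds. A bead made almost entirely of GlcNAc could thus look nearly bare to this lectin.

Could strong display compensate? Multiple contacts can turn 10 µM binding into a firm grip, but each contact needs its own chain end. With few in reach, most of the displayed protein would sit idle, and the group might wrongly blame the anchor.

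The stated facts cannot tell me whether these beads fall below the necessary density. That part rests on a small amount of experimental evidence, which suggests that untreated beads tend to give essentially no specific attachment through an end-binding lectin, and limited enzymatic cleavage makes them adhesive. Exposure of new ends is the likely explanation.

I would partially digest the beads with chitinase, wash out the enzyme and released sugars, and then load the cells as planned. My one check would be to carry untreated beads through the same assay with both strains. I am fairly confident that only the anchored strain on digested beads will retain substantial activity, though I cannot predict the absolute loading.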